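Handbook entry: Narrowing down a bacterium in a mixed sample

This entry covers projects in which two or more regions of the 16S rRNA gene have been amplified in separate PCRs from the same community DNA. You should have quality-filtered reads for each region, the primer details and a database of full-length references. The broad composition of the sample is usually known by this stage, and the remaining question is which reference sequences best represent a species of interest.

The same organism can yield very different shares of the reads in different regions, because each PCR has its own bias. Mixture models such as SMURF fit those counts assuming that a reference contributes equally wherever it amplifies. They can therefore explain a surplus by adding references that amplify only in that region, while sequencing errors bring in further near matches. Combining helps on average, but a sizeable minority of species may be better resolved by one region.

1. Build the database for your primers and read length. Allow two mismatches per primer, since imperfect matches can amplify.
2. Remove reads below 0.01% of their region's total to limit errors. Exclude references with perfect primer matches but no reads in that region. Check depth, because a shallow library can eliminate a rare, real organism.
3. **Reconstruct the whole community from each region separately and from all regions together.** Keep the settings identical. This step matters most, since the joint output alone cannot reveal lost resolution.
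4. In each run, gather all groups of indistinguishable references assigned to your species. Divergent gene copies and errors can spread one organism over several groups.
5. Split each group's frequency equally among its members, and rescale within the species so that the proportions p sum to one. Calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.
6. Provisionally adopt the list with the lowest ambiguity, and report the values from all runs.
7. If the joint run loses, look for uneven regional counts and added references that amplify in only one region, which point to PCR bias.
8. Check the candidates against the other regions' reads and, if possible, an isolate's full-length Sanger sequence. Picking the narrowest run is not a validated rule, and no run can find a sequence absent from the database.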